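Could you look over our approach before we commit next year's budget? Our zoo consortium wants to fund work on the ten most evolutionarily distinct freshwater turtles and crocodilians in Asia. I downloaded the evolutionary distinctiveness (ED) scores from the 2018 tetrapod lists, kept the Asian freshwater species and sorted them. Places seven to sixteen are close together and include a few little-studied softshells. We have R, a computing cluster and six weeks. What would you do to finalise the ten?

Start by finding which scores were imputed, both around tenth place and well below it. Those lists used a hybrid method that can be accurate on average, yet many of its turtle scores appear inflated. The tree-derived values are likelier to stand, so your close contest may be comparing unlike numbers.

Spend most of your time recalculating. Obtain the best-sampled dated phylogeny of all turtles and crocodilians. With PASTIS and MrBayes under a pure-birth prior, fix the molecular topology, restrict missing species to their genera or families, and sample complete trees. Run picante::evol.distinct with type = "fair.proportion" on each. Rank by median ED, then select Asian freshwater species and record how often each makes the ten.

The turtle evidence is thin and labs' results differ, so plot published against recalculated scores by method and family. Some lineages may be underrated, which rules out a blanket discount.

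If time runs out, rank the tree-derived scores and admit imputed species whose split from their closest living relative is older than the cutoff ED. Mark those without independent evidence either way as unresolved.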